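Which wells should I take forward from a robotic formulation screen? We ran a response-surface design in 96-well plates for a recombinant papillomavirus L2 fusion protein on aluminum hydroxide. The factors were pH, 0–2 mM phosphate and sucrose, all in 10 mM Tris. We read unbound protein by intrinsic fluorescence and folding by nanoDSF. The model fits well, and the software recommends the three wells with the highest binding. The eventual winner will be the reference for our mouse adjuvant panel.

Your whole design sits at low ionic strength, so the model cannot tell you what happens near physiological salt. Add a column for I = ½Σcz², using every ion's final well concentration c and charge z. Expect roughly 15 mM at most.

That matters because alum in such buffers may show excellent binding but give poor antibody responses, making everything in your panel look better. Neither fluorescence nor nanoDSF measures potency.

Run another plate containing Tris–sucrose with 140 mM final NaCl, plus PBS. Use the instruments to exclude unfolding, precipitation and very poor binding, while retaining wells with around three quarters bound. Confirm epitopes with a conformational antibody, and standardize shaking and holding times. Simply adding salt as a factor and maximizing binding again could return the same winners.

Advance both new candidates and, because evidence across antigens is lacking, a matched low-salt control. Choose by mouse titers after each injection, using constant aluminum, three antigen levels over a hundredfold span and a protein-only control. With room for a single reference, send Tris–NaCl.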